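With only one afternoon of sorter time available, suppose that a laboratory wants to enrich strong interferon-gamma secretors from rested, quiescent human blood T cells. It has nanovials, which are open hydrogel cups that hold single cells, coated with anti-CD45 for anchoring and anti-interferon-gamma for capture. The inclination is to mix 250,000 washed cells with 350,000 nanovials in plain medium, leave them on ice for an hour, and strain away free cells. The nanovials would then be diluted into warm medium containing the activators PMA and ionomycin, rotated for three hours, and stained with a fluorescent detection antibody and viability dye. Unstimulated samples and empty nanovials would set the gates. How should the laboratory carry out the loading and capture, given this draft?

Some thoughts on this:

The main way to lose this sort would be for interferon-gamma to reach nanovials other than the one holding its producer. During loading, cells and cups are crowded together, so any secretion could be shared. Here, though, the cells are quiescent, washed and on ice, and they meet the activators only after free cells have been strained away. With almost no cytokine being made or carried over, we have no reason to block the capture antibodies or inhibit secretion while loading.

Once the cells are warm and stimulated, some cytokine will escape through the openings. However, its concentration is highest beside the secreting cell, where the capture surface sits, and whatever escapes is diluted into a much larger volume. Rotation keeps the cups from settling beside strong producers. Empty nanovials in the stimulated suspension will show the remaining shared background, while unstimulated samples will show the cellular baseline.

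Occupancy deserves a quick calculation. We have about 0.7 cells per nanovial, so if every cell loaded at random, roughly 49 percent of cups would be empty, 35 percent would hold one cell and 16 percent would hold more. In practice many cells fail to attach, and limited cavity space discourages multiples. Some weak secretors will travel with strong ones, which would matter for cloning but is tolerable for enrichment. Even if only a fifth of the cells attached, we would have 50,000 to screen.

That leaves timing. PMA and ionomycin bypass the T cell receptor, and memory cells begin making interferon-gamma within a couple of hours. Three hours should therefore distinguish strong responders while limiting saturation and cell death, and the viability dye lets us exclude damaged cells.

I am fairly confident that the draft will work as written. We should load in plain medium on ice for an hour, strain, dilute into warm activating medium, rotate for three hours, then stain and sort the bright, viable events using the planned gates.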